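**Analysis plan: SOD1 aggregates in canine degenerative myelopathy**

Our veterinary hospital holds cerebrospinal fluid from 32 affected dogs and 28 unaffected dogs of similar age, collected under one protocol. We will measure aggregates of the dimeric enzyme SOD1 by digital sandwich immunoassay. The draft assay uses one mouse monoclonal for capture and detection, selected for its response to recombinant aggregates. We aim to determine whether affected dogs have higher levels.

A quick run could report abundant aggregates in every dog and no association with disease, while mostly counting healthy enzyme. Each native dimer carries the epitope twice and may complete the sandwich. Selection on recombinant aggregates cannot reveal this.

1. We will retain a capture antibody that binds all conformations and add a candidate detector for an epitope exposed only by unfolding, confirming that both recognise canine SOD1. This design comes from plasma p53 and remains a hypothesis here.
2. The decisive comparison will use both detectors on at least ten affected and ten unaffected dogs. We will choose the pair that separates them and puts unaffected dogs near the blank, regardless of recombinant signal. If neither does, the main run will wait.
3. Provisionally, 20 µL fluid will receive five minutes of bath sonication in ice water, then 80 µL diluent. Capture will last 30 minutes at 30°C, followed by ten minutes each with 0.3 µg/mL biotinylated detector and 150 pM streptavidin-β-galactosidase. Washes will follow every incubation. Signal-to-blank ratio and dynamic range will guide adjustments.
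4. Our calibrator will be 15 nm carboxylated silica, coupled through EDC and sulfo-NHS to equal amounts of the two PEG-spaced epitope peptides. Recombinant aggregates are too heterogeneous for this role and will serve as positive controls.
5. Results will be expressed as particle equivalents from a four-parameter logistic fit with 1/y² weights. The detection limit will correspond to 2.5 standard deviations above the mean blank.
6. We will calculate ROC areas before and after dividing by total protein, and examine outliers for anti-mouse antibodies.
7. As unfolded monomers may also register, we will use the chosen pair for pull-down and super-resolution imaging, looking for clusters larger than those from denatured monomer.

Any cutoff will remain provisional until tested in dogs from another hospital.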